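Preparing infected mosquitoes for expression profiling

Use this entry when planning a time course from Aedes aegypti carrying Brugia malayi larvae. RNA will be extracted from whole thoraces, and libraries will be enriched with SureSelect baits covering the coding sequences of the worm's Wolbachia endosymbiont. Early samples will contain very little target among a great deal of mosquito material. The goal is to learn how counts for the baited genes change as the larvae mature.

1. Confirm which organism the baits target. When it is B. malayi itself, total RNA capture carries through enough rRNA to need roughly two to six times the sequencing of a poly(A)-selected prep. Labs differ on that result, so worm projects should check it with a pilot. This panel targets a bacterium.

2. Make libraries from total RNA as usual. Bacterial messages generally lack the long tails that poly(A) selection relies on, so selection would discard what you want to measure.

3. Treat early samples the same way. Wolbachia capture gives about 90% coding reads even when the bacterium is extremely scarce.

4. Set depth as desired coding counts / (target-mapped fraction × coding fraction), using 0.9 for the coding fraction until you have your own. This allows for samples in which few reads belong to the target.

5. Map to mosquito, worm and Wolbachia together, because all three contribute RNA.

6. Subsample the final reads to judge coverage. If gene detection is still climbing, sequence the same total RNA libraries further. If it has leveled off, proceed to the time course comparison.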